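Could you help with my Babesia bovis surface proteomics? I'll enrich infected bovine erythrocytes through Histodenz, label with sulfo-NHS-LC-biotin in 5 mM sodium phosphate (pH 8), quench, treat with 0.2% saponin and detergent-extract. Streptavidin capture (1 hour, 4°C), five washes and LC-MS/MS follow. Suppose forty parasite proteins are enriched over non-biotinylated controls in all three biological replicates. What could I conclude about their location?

Sulfo-NHS-LC-biotin is selective for the surface because its charged sulfonate largely keeps it from crossing an intact membrane. Any claim about location therefore depends on the erythrocytes staying intact during labelling.

As written, they will not. Sodium phosphate at 5 mM with no added salt is roughly 15 mOsm, against about 300 mOsm for plasma, and at pH 8 it is the standard buffer for making erythrocyte ghosts. The cells will lyse within seconds to minutes, turning the supernatant red. The reagent will then reach the inner face of the membrane, the cytoskeleton, parasite proteins exported into the host cytoplasm and the parasites themselves. Because Babesia loses its vacuolar membrane soon after invasion, the parasite surface will be directly exposed, and any damaged parasites will offer their internal proteins too.

The later steps cannot restore that selectivity. Quenching and saponin come after the labels are attached. The non-biotinylated control identifies proteins that stick to the beads, but internal proteins will carry real biotin and be enriched just as surface proteins are. All three replicates will share the same lysis, so their agreement does not help with location.

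To make the experiment informative, label in isotonic PBS at pH 8 in the cold, and measure haemoglobin release before and after labelling, since enriched infected cells can be fragile. Check that spectrin and an abundant parasite cytosolic protein remain essentially unlabelled. Then confirm the best candidates by antibody staining or protease shaving of intact, unfixed cells.

From the present protocol, you could conclude only that the forty proteins were accessible to the reagent in lysed infected cells, or bound to proteins that were. Some may be on the erythrocyte surface, but you could not say which.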